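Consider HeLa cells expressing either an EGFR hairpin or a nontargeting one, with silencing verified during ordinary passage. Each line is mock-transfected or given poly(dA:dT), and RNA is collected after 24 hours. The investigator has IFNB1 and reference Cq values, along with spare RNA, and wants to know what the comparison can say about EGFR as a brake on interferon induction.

A knockdown is a balance between transcript production and removal, and stimulation can shift that balance. Silenced mRNA may therefore recover by harvest even while control levels stay constant.

With efficient PCR, product doubles each cycle, so normalized EGFR abundance is proportional to 2^−ΔCq, where ΔCq is EGFR Cq minus reference Cq. Dividing one line by the other cancels the constant:

R = 2^−(ΔCq_hairpin − ΔCq_nontargeting).

The depletion is 1 − R. Comparing IFNB1 alone assumes that resting R still applies after stimulation. If R instead approaches 1, depletion approaches zero, and similar responses become possible whether or not EGFR is a brake.

It follows that EGFR must be measured in the harvested RNA from all four groups, with R calculated separately for each treatment. Since log2 R is a difference between lines, its change is tested by the hairpin-by-stimulus interaction on ΔCq.

If EGFR recovers, a null is inconclusive, and knockout or acute inhibition should replace the hairpin. Direct evidence for rebound is scant and confined to mRNA, so follow protein over time as well.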